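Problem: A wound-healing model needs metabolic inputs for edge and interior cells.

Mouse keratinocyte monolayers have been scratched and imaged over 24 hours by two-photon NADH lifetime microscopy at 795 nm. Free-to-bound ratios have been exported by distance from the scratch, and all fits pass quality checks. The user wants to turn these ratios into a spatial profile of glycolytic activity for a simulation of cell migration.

Diagnosis: The ratios are not ready for conversion. Keratin fluoresces in the NADH band with a lifetime close to 1.5 ns, so the software books it as bound NADH and understates the ratio. Cells at a wound edge may also alter their keratin, creating a gradient that the simulation would treat as metabolic. Fit statistics will not reveal this, and selecting mitochondrial regions will not dependably prevent it.

Main fix: Reacquire at 720–750 nm, collecting near 450–470 nm. Contamination worsens abruptly from about 780 nm, and by 800 nm keratin can dominate the decay.

Procedure:

1. Prepare NADH alone, keratin alone and a mixed solution. Measure each at several excitation settings spanning 725–810 nm.

2. Repeat on the monolayers and on keratin-free cells such as 3T3 fibroblasts. Take a lifetime increase toward 1.5 ns confined to the keratinocytes as a sign of keratin. Lock the laser below that increase for the entire time course.

3. Convolve a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with the instrument response and fit the new decays. Do not rely on three components to isolate the contaminant.

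4. Plot distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) against distance. This quantity is more reproducible than either component but still contains keratin signal. Export a₁/a₂ under the heading “apparent ratio.”

5. Immunoblot for keratin in densely scratched and intact cultures. A difference means that the profile may partly reflect protein abundance.

6. Where possible, image cells silenced for keratin 5 or 14 next to non-targeting controls. A drop in τm is consistent with residual interference.

Limits: No correction factor follows from these tests, because silencing may shift viscosity, pH or metabolism as well. If keratin changes with wounding, confirm the gradient by an independent metabolic assay before entering it in the model.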